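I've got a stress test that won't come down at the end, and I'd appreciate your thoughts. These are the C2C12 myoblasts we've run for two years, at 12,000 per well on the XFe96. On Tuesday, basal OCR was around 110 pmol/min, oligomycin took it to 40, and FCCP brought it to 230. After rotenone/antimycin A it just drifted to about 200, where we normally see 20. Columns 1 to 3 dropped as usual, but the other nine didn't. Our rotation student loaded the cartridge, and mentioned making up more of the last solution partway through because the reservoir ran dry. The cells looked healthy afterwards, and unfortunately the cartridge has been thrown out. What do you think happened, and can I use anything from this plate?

The second batch of rotenone/antimycin A almost certainly delivered little or no inhibitor. The change after column 3 fits the refill, and a drift from 230 to 200 is what you'd expect from FCCP-treated cells left alone. Much of the plate is usable.

These are the possibilities, likeliest first:

1. The refill was too dilute or was plain medium. Ask the student to walk you through the tubes and volumes, and whether it ran out after column 3. Diluting the working solution as though it were stock is an easy slip.
2. The wrong stock was used, perhaps FCCP. Check which tubes were opened and how much is left.
3. Port C was underfilled, or the refill went into port D. A step in the raw oxygen or pH readings at injection would suggest that liquid went in, although its absence isn't conclusive.

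Columns 1 to 3 can be analyzed normally. For the other nine, everything before the last injection stands, provided those responses match your usual runs. ATP-linked respiration (about 70 pmol/min) and absolute spare capacity (about 120 pmol/min) are both valid because non-mitochondrial OCR cancels out. Baseline ECAR is also fine.

Discard the report's basal, maximal, proton leak, non-mitochondrial and percentage values for those columns. You could estimate them using the floor from columns 1 to 3 if the same conditions are represented there, but label them as estimates and repeat the plate for publication. Take particular care if your treatments were arranged by column.

For the repeat, make a single 3 mL batch of 5 µM rotenone/antimycin A. With the standard volumes, 25 µL per port gives 0.5 µM final and uses 2.4 mL, so make 3.5 mL if your reservoir has much dead volume. Check the port levels by eye before loading. If columns fail again with a single batch, look for liquid left in the ports and keep the cartridge for Agilent.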